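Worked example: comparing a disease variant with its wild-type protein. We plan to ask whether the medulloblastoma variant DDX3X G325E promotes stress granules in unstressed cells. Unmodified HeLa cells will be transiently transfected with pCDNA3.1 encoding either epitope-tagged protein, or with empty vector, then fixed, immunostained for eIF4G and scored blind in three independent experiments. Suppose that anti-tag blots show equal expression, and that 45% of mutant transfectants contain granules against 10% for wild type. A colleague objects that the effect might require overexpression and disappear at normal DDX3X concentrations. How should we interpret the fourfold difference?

I first ask what a transfection comparison relies on. It works best when adding the protein does not itself saturate the phenotype, and when both versions reach similar concentrations. DDX3X deserves a check on the first point, because it is an RNA-binding granule component whose excess can promote granules. Here, though, wild type gives only 10%, leaving plenty of room to detect a difference, and empty vector provides the background.

Could equal blots conceal unequal expression per cell? They could if the mutant were concentrated in far fewer transfectants. But moving from 10% to 45% would probably need a substantial, consistent shift, which is unlikely with the same vector and a single substitution. Comparing cells of similar tag brightness in the existing images would check this.

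Then I consider the colleague's objection. Granule assembly depends on concentration, so the percentages could well fall at endogenous levels. However, both proteins are equally overexpressed, so excess alone cannot explain their difference. G325E impairs the helicase, and a defective enzyme lingering on RNA and hindering translation initiation is a plausible cause. Granules containing endogenous eIF4G also suggest more than clumps of tagged protein.

I would interpret the roughly fourfold difference as a real effect of the mutation: at matched expression, G325E promotes stress granules more strongly than wild type in HeLa cells without added stress. The objection limits extrapolation to tumours without undermining that comparison. A knock-in or near-endogenous inducible line would answer the separate question of how much effect remains at normal abundance.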